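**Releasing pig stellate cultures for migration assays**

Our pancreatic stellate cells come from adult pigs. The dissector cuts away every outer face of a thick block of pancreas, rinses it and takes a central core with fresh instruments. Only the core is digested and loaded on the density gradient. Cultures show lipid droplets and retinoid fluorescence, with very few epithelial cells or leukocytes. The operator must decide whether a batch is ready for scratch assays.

1. Read the tissue source on the batch sheet. When the organ's surface enters a digest, as it does with whole mouse pancreas, mesothelial cells can accompany stellate cells and pass their usual identity checks. Here the surface was discarded before digestion, so that source is absent. The ordinary checks apply, and no added mesothelial panel or sort is needed.

2. Score droplets and retinoid fluorescence early in culture. Stellate cells lose these stores as they activate, so late scoring can undercount them.

3. Review the epithelial and leukocyte counts against their staining controls. Acini, ducts and immune cells occur throughout the gland and can still be carried over from a core.

4. Check viability and attachment, since dying or lifting cells distort the edge of a scratch.

5. Match culture age and confluence across wells, because both affect how quickly a gap closes.

6. Release the batch if these routine checks are satisfactory. Healthy cultures with the profile described above can go straight into the migration assay.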